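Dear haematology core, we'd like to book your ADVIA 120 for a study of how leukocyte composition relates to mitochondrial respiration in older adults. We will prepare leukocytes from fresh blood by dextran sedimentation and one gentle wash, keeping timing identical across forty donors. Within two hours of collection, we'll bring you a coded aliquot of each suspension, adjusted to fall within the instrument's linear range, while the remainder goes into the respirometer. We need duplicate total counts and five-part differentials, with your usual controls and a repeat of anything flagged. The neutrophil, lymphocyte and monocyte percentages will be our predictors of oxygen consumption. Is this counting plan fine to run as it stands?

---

The samples are fresh, timing is uniform and concentrations are within range, so I have little concern about ageing cells or counting linearity. Dextran sedimentation can recover cell types unequally, but counting the same suspension that enters the respirometer takes care of that. Inherited myeloperoxidase deficiency could make neutrophils disappear from their usual cluster, though it is too rare to be a major concern in forty donors.

What I cannot take for granted is that a cell reported as a monocyte really is one. The ADVIA builds most of its differential from size and peroxidase staining after brief exposure to detergent, fixative and heat, with chemistry and cluster boundaries designed for whole blood. These cells will have been exposed to dextran and washed largely free of plasma. Removing that protein could change their response to the reagents, while processing could shift their size or granule content. Neutrophils with weaker staining could then be called monocytes, and damaged lymphocytes could fall among the debris, even while the total count looks reasonable.

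Would the proposed checks reveal this? Duplicates would reproduce a systematic error, the usual controls test the instrument on a different material, and a plausible but wrong cluster need not trigger a flag. Comparing with each donor's whole blood would confuse misclassification with real selective recovery. Because monocytes are a small fraction with substantial respiration, misassigning even a few percent of neutrophils could badly distort that predictor.

I would therefore not run the plan unchanged. I expect the totals to be usable, but regard biased differentials as a real, though unproven, risk. Before recruiting the forty, compare the ADVIA with antibody-based flow cytometry on several suspensions prepared exactly this way from older donors. If they agree, particularly for monocytes, proceed with the booking as written. Otherwise, take the percentages from flow cytometry.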